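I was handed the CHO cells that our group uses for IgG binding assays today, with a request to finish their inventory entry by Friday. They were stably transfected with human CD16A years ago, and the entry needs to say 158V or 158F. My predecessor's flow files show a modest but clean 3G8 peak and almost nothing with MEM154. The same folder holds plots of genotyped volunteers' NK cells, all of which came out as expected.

My first thought is F, but could MEM154 have detected V on these cells? The volunteers can't tell me that. V-expressing NK-92 transfectants can stain weakly despite clear 3G8 staining, probably because they have much less receptor than blood NK cells. I don't know whether CHO behaves likewise, and checking would take verified V and F CHO lines of similar 3G8 brightness. I'll sequence cDNA across residues 48 and 158, with parental and no-reverse-transcriptase controls. Meanwhile, my entry will read "CD16A-positive by 3G8; residue 158 undetermined."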